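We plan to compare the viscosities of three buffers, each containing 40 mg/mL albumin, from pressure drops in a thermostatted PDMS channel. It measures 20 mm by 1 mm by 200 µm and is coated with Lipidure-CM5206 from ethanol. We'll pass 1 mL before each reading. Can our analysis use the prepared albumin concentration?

Temperature drift would be most people's concern, but your thermostat covers it. I also considered your coating, since a film laid down without swelling its support is probably poorly anchored. On PDMS, ethanol-applied Lipidure can leave protein adsorption almost unchanged, which is why dilute growth factors call for 0.5 wt% in 1:9 ethanol/chloroform.

For that to spoil a concentration, however, the walls must take an appreciable share of the protein. Yours total about half a square centimetre and, even bare, would hold a microgram or so at most. You supply 40 mg before reading. Nor will a layer nanometres thick measurably narrow the channel. Albumin may well stick, but it can't change your comparison, so keep the coating and use the prepared concentration.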